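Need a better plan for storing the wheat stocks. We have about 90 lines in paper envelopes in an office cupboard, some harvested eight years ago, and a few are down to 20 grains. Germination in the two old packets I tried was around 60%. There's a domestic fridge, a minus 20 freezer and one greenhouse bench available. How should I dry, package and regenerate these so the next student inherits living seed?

Dry the seed, seal it in foil and keep it at minus 20, and regenerate the old and scarce lines this season. Germination of 60% is recoverable, but decline accelerates from there.

Put the open envelopes in an airtight box with about an equal weight of dry silica gel for two to four weeks, replacing the gel as it changes colour. A cheap hygrometer should settle around 15 to 20% relative humidity. Drying matters because damp grain is damaged by freezing. Then heat-seal each line in laminated foil, or use gasketed tubes in a sealed jar with silica gel, with labels inside and out. Keep a reserve in the freezer, where it should last decades, and a working packet sealed in the fridge. Always let containers reach room temperature before opening, to avoid condensation.

Start regeneration with the lines down to 20 grains, then the oldest. Don't spend scarce seed on germination tests. Sow six to eight grains and hold the rest back. Put them on damp filter paper for three to five days at 4 degrees, move them to about 20 degrees, and pot up whatever sprouts. If a line fails, try a few more grains, surface sterilised, with gibberellic acid, and request a replacement if it came from a stock centre.

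About 30 lines per round, with three or four plants each in one litre pots, should suit one bench. Give them 16 hour days at around 20 degrees and allow four to five months. Winter types first need six to eight weeks at about 4 degrees as seedlings. Bag the heads before flowering, and check any deletion or aneuploid stocks by markers or chromosome counts, harvesting plants separately because some don't breed true.

Leave a spreadsheet of source, harvest date, quantity, germination and location. Test a sample of lines every five years, regenerate below about 85%, and send a duplicate set to another lab in case the freezer fails.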